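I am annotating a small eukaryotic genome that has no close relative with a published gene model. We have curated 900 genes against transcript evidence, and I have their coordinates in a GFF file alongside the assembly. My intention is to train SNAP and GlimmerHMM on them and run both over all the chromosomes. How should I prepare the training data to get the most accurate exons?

The DNA exported around each training gene is training data too, because it teaches the intergenic model. Its length can matter as much as gene count. Long flanks can cost SNAP up to roughly ten points of exon accuracy while barely affecting GlimmerHMM, so one default export may serve them unequally.

Set aside tuning and test genes. Export the rest with 250, 500 and 1,000 bases per side, and train both programs on each version. Give each program the length with its best exon sensitivity and specificity on the tuning genes. Evidence across genomes is thin, so let your own scores decide.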